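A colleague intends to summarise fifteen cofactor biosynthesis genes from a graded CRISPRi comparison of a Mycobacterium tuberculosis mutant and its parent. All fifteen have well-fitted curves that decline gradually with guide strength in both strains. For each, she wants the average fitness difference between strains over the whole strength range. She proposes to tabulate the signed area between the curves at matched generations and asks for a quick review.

Her plan is sound. Area causes trouble when it is used to search such screens for differing genes and some are already very sensitive in the parent. Those can become more sensitive in the mutant yet show no dose response, fit poorly and go uncalled. For that kind of search, one would also compare fitted fitness at zero predicted strength and pool the two candidate lists.

She, however, has a fixed set of well-fitted genes and wants their mean difference across strengths. With strength scaled from 0 to 1, the integral of f_mutant(s) − f_parent(s) is exactly that mean, because the interval has a width of one. The difference at zero would describe only a theoretical weakest guide, which answers another question.

She should integrate the difference for each posterior draw, then give the central estimate and 95% interval for each gene. The legend should state the order of subtraction, so that readers know a negative value means knockdown costs the mutant more on average. I recommend that she produce the area table as proposed.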